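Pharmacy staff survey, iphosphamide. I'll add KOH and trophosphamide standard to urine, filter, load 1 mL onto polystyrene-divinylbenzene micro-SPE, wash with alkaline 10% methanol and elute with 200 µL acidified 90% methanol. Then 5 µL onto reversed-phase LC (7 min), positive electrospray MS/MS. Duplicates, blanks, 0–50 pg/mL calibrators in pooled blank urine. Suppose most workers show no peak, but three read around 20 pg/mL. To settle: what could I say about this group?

If this survey misled me despite clean blanks and good calibrators, I would look first at differences between individual urines. Pooled calibrators correct for average ion suppression, and trophosphamide elutes later than iphosphamide, so an unusually concentrated urine could suppress the drug unnoticed, equally in both duplicates.

How large would that need to be? The alkaline wash removes salts and many acidic compounds, and I inject the equivalent of only 25 µL of urine. I would roughly expect residual differences of tens of percent. That could blur a reading of 20 pg/mL or hide a borderline one, but concealing much higher levels across most workers would require severe, widespread suppression. Enhancement cannot create a peak from nothing.

Could the three peaks be the isomer cyclophosphamide, which staff may also handle? Its main fragments differ, so matching retention time and qualifier ion ratios would make that unlikely.

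I could say that three workers show recent, low-level iphosphamide uptake, at roughly 20 pg/mL in urine, while the rest were below my detection limit when sampled. That justifies reviewing handling and surface contamination. Because the drug clears within days, I could not say that the others are never exposed, or infer anyone's cumulative dose.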